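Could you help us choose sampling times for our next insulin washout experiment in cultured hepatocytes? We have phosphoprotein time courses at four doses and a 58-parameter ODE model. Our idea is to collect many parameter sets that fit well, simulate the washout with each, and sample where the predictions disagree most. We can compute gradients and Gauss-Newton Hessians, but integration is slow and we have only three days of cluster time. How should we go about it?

Most people would launch many trust-region fits with the exact subproblem solver, since its cost vanishes beside integration. With an approximate Hessian, however, that usually returns fewer good fits from a fixed gradient budget, likely because exact steps chase inaccuracies in the curvature. A sparse collection could then hide the disagreements you want to sample.

Make the two-dimensional subspace solver your default. At each iteration it takes the scaled gradient and the Newton direction, obtained by SVD least squares, and finds their best combination within the trust radius. Keep your bounds physiologically sensible.

Spend the first morning running both solvers on matching starts, as experience elsewhere is mixed. Accept runs ending no more than two negative log-likelihood units above the pooled best. Compare the number accepted, and that number per gradient evaluation. Unless the exact solver is plainly ahead, give the remaining time to the subspace solver.

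Finally, simulate the washout from every accepted fit and pick times where the spread is large relative to assay noise. That spread can guide sampling, but it is not a confidence interval.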